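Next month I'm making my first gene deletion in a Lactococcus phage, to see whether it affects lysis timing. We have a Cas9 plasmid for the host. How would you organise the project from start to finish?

I'd supply a repair template and use Cas9 to select against unedited phage. Assuming a virulent phage, allow six to eight weeks.

1. Sequence and freeze your starting stock, and establish its one-step growth curve, typically at 30 °C in GM17 with 10 mM calcium chloride.
2. Design an in-frame deletion that preserves overlapping genes and neighbouring ribosome binding sites.
3. Clone two or three guides targeting the region to be deleted. Choose the one that reduces plaquing most against a no-guide control, ideally a thousandfold or more.
4. Put a template with roughly 300 to 500 bp arms on a compatible plasmid, and introduce it into that host.
5. Run separate infections and screen plaques with primers outside the arms, since some survivors will be escape mutants.
6. Purify two or three independent mutants through three rounds of plaquing, then sequence the genomes of the stocks you'll assay, because picking plaques can fix secondary mutations that shift lysis timing. Prefer those that differ from the parent only by the deletion, and minimise further passage.
7. Compare mutants and parent, all grown on the plasmid-free host, on three days. Use one-step curves at an MOI around 0.01 and optical density curves around 5, sampling every two to five minutes.
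8. Confirm any difference by complementation or repair. Sequence any repaired phage in full too, since it can be correct at the target yet differ from the mutant elsewhere.

If you recover only escape mutants, the gene may be essential, so supply a guide-resistant copy in trans. Pick tiny plaques too, as delayed lysis often shrinks them.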